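When you estimate spillover from PSII to PSI by fluorescence induction in leaves at 77 K, direct PSII emission in the PSI channel mimics spillover. It is tempting to escape it by detecting at 760 nm or beyond, expecting Fv/Fm to keep falling. Instead, Fv/Fm reaches a minimum near 750 nm and rises again towards 780 nm. Moving further out therefore raises apparent spillover.

This holds in blue-excited cucumber, spinach and Alocasia leaves in State 1. It isn't established for other pretreatments, antenna mutants or algae, so scan whatever material you use.

One possible explanation is that a long PSII emission tail outlasts the PSI band. Alternatively, PSI's own Fv/Fm may vary with wavelength. The minimum therefore doesn't prove that a channel is the purest.

1. Standardise pretreatment, because State 1 gives higher apparent spillover than State 2, though not in chlorophyll b-less barley. At least 30 minutes of 720 nm light at 10 μmol m⁻² s⁻¹ induces State 1.

2. Measure R = Fv/Fm at 690 nm and every 10 nm from 730 to 780 nm in each species. Record the Fm spectrum too. The minimum of R is the first PSI channel to try. If your existing channel gives a higher R, report spillover at both.

3. Calculate the fraction of PSI fluorescence at Fm due to spillover:

   S = [R(λ)/R690 − γ]/(1 − γ)

   Here γ is the direct PSII share of Fm. This assumes that 690 nm emission is purely PSII and that intrinsic PSI fluorescence stays constant during induction. The correction matters: an apparent 0.38 becomes 0.27 if γ is 0.15.

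4. For a workable estimate of γ, fit a, b and RI (PSI's Fv/Fm) by least squares over 730–780 nm:

   γ(λ) = (a + bλ)/Fm(λ)

   R(λ) = γ(λ)·R690 + [1 − γ(λ)]·RI

   Repeat by scaling a quadratic fitted to an isolated-PSII spectrum. An averaged template with a vibronic shoulder fits poorly and gives impossible values. Check that the fit reproduces the trough, RI lies below every measured R, and γ lies between zero and R(λ)/R690. Expect fitted shares of roughly 10–20% at 760 nm. The model assumes a PSII tail and wavelength-independent Fv/Fm for each photosystem, so a good fit shows only consistency.

Choose the channel from your own scan, and report S for γ from 0 to 0.20, a working range for 760 nm rather than a limit. A shared γ never changes how samples rank, so check that differences survive giving each sample its own γ.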